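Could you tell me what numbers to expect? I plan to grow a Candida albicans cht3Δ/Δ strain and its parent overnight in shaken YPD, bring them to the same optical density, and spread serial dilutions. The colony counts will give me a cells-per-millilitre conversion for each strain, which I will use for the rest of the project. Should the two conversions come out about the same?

A colony comes from one deposited particle, however many cells that particle holds. Without Cht3, mothers and daughters stay attached in YPD broth at both 30°C and 37°C, so expect the mutant's colony count to understate its cells about m-fold, where m is the mean number of cells per particle.

Measure m first, by counting cell bodies in a few hundred particles of each strain under the microscope. If the mutant clusters, try Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar, all w/v), on which it shows no evident separation defect at 30°C. Grow both strains on it at 30°C for 24 hours, restreak on fresh plates for 14 hours, then collect, wash and resuspend in PBS, with no broth step.

A mild defect could escape notice, so score these suspensions blind beside identically washed 30°C YPD broth cultures, in which the mutant should cluster. If the plate-grown strains match, build your conversions from that preparation and use it throughout. Otherwise, multiply each strain's count by its own m.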